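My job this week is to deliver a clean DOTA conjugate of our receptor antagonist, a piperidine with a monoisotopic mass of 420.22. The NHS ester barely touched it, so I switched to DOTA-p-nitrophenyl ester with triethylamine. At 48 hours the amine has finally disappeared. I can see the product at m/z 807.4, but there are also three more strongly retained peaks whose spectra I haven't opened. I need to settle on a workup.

Before I design a gradient around those peaks, I should find out whether they are recoverable. This reagent can leave conjugate with one to three additional p-nitrophenyl groups on the chelator, probably as esters. They are heat-labile. A perfect separation today would only remove that fraction of my yield very cleanly.

First I'll do the arithmetic. The series is amine + 386.18 + 121.02n, so the product is 806.40 and the protonated adducts should appear near m/z 928.4, 1049.4 and 1170.5. Doubly charged ions would step up by 60.5. If none of these shows up, I'll purify without heating.

Second, I don't know how this antagonist behaves in warm base, so I'll try a small aliquot.

Third, and this is the step that matters, the whole flask gets stirred at 70 °C for 3 hours just as it is. I won't strip the solvent or add TFA first, because taking the base away should slow the cleavage.

Fourth, I'll cool a sample and rerun it. I want the three heavier ions to vanish while 807.4 grows. More p-nitrophenol proves little, since leftover reagent gives that too. If adducts linger, I'll carry on and sample every hour, stopping if the compound starts to break down. A little water might help a very dry mixture, but that is untested and belongs in an aliquot.

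Fifth, I'll cool, evaporate and run C18 HPLC with water/acetonitrile and 0.1% TFA, watching 317 nm for p-nitrophenol. Only fractions at 95% purity or better, with no adducts or metal complexes, get pooled and freeze-dried.

Nobody has pinned down where the adducts come from, and the temperature and time are simply workable values. My own two traces will show roughly what I gained, bearing in mind that the nitrophenyl groups make the adduct peaks look bigger than they are.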